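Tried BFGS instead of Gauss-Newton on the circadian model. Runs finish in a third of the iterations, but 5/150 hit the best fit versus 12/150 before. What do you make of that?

I'd keep Gauss-Newton for now, although 5 versus 12 out of 150 could be chance (p is about 0.13). The useful measure is best-fit hits per CPU hour. If iterations cost the same, BFGS is about 20% cheaper per hit, which is well within the noise.

- BFGS may be converging quickly into poorer basins, or it may be stopping early. Restart a dozen of its near misses with Gauss-Newton, and if they improve, tighten the BFGS stopping tolerances.
- If they stay put, they are probably real local optima, often with the wrong period or phase. Choosing starts that already oscillate near 24 hours should help either method.

You could also run Gauss-Newton while building BFGS alongside it, switching after 50 consecutive iterations with an unchanged trust radius. This doesn't always help, so compare on identical starts.

BFGS becomes more attractive when you have enough parameters for adjoint gradients to make each iteration much cheaper.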